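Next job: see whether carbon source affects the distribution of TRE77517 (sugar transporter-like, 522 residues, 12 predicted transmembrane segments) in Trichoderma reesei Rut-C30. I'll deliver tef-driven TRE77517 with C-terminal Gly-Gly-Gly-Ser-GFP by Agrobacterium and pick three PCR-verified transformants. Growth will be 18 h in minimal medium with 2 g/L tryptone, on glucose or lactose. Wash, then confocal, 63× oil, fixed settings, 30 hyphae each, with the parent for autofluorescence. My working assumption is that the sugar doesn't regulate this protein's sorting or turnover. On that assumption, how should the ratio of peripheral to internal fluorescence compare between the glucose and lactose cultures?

The ratio should be about the same on glucose and lactose. The tef promoter is active on both sugars, and if sorting and turnover are unchanged, the fusion should divide similarly between the surface and internal compartments.

Growth could complicate this, since glucose usually supports faster growth and tef output may shift with it. However, a modest change in expression scales both signals and largely cancels in the ratio. To produce a large difference, one culture would have to overload ER export or become much more vacuolated. At 18 h these are young hyphae, with tryptone supporting early growth in both media, so neither is likely. Any ER retention caused by the tag should be shared, and the parent grown on each sugar supplies the appropriate background.

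I therefore expect similar background-corrected ratios on the two sugars within each transformant, even if overall brightness varies between media or insertion sites. The ratio need not be high, because twelve predicted transmembrane segments do not establish that the protein resides in the plasma membrane.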